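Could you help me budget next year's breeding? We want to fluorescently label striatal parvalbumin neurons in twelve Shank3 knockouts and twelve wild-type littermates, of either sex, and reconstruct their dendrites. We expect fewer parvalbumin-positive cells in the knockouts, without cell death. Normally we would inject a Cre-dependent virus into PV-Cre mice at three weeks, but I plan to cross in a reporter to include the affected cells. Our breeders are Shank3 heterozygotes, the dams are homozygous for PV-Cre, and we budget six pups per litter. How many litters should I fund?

Fund a Cre stain before the reporter cross, because it could save you those extra generations. Losing parvalbumin staining need not put a neuron beyond the virus's reach. After prenatal valproate or poly(I:C), the neonatal mouse prefrontal cortex has extra neurons that contain PV-driven Cre without detectable parvalbumin, and these are accessible to a Cre-dependent virus. A mutation acting on three-week-old striatum may or may not produce the same pattern, so let your own tissue set the budget.

1. Allow two litters for staining. Every pup will carry Cre, a quarter will be knockouts and a quarter will be wild type. The number of litters is the number wanted per genotype divided by 1.5, so two should give about three of each.
2. Collect those brains at three weeks. Stain for Cre protein with parvalbumin protein, and on separate sections for Cre protein with Pvalb transcript.
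3. Compare total Cre-positive counts and the fraction lacking parvalbumin. A steady total with a larger negative fraction in knockouts is the result that favors the virus.
4. If you get that result, allow two litters for pilot injections. Add a few Cre-negative mice from another mating to measure leak.
5. Allow eight litters for the main cohort. Count every labeled neuron before sorting by parvalbumin status, and reconstruct the negative ones too. Only their excess over wild type should be credited to the mutation.
6. If Cre counts drop along with parvalbumin, try an earlier injection or start the reporter cross. Check that the reporter restores the missing counts, since it can record only cells that have had Cre at some point.

Request twelve litters plus the leak controls and your usual margin for uneven genotypes. List the reporter cross as a contingency, and set up the two staining litters now.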